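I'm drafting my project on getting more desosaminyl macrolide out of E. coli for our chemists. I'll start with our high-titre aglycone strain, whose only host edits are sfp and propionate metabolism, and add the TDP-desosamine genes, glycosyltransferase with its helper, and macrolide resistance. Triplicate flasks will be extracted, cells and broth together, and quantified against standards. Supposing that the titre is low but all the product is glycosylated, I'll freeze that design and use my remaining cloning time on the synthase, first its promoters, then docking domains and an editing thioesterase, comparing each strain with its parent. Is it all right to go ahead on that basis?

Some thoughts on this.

What would low titre with complete glycosylation mean? The obvious reading is that the sugar machinery keeps up and the synthase is limiting. Could unconverted aglycone be hiding in the medium? That is unlikely, because you extract cells and broth together. Standards also take care of unequal detector responses.

But why would this synthase be limiting? It already gives a high titre in the starting strain. If total macrolide falls, something you added has probably suppressed it. The absence of leftover aglycone tells me only that glycosylation keeps pace with whatever production remains.

What else does the new strain acquire? It carries extra expression load. It makes an antibiotic, against which resistance may be incomplete. It also draws on TDP-4-keto-6-deoxyglucose, an intermediate that the host uses for envelope sugars such as those of enterobacterial common antigen. Your host still has its competing pathways. Sugar supply could therefore be weak, or its diversion stressful, while reduced polyketide output conceals the problem. I can't tell which effect would dominate.

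Would comparing each synthase variant with its parent reveal this? No, because both would carry the same frozen handicap. Stronger promoters could even add to it, and you might spend your cloning time on small gains.

So I would build the strain, but I would not freeze it on that result. I'm fairly confident that the result alone cannot identify the bottleneck. First run the original aglycone strain alongside it, with an empty vector version, comparing growth and total molar macrolide. If the totals are similar, go ahead with the synthase. If the total has dropped sharply, as I would expect in your scenario, spend the next cloning round on the added genes and the host, starting with expression balance and the competing sugar pathways.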